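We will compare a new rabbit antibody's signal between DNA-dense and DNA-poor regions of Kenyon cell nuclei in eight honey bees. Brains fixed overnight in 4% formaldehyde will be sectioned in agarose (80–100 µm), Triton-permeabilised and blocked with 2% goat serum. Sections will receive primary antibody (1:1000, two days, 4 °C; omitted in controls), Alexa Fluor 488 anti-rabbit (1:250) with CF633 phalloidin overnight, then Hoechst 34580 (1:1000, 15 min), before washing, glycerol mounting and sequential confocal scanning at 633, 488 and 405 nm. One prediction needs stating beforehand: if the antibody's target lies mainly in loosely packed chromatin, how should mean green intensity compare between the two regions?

Hoechst brightness follows local DNA concentration, so compact chromatin appears bright and loosely packed chromatin appears dim. Alexa Fluor 488 marks where the rabbit antibody has bound. A target concentrated in loose chromatin should therefore give a green pattern roughly complementary to the Hoechst pattern within each nucleus.

Could Hoechst emission leak into the green channel and blur that contrast? It would have to be excited while green is being collected, but the channels are scanned sequentially and Hoechst is barely excited at 488 nm. Any leak would also favour DNA-dense regions, so it could not create the predicted pattern, and it would be visible in the controls without primary antibody. It does not alter the prediction.

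We will define both regions from the Hoechst channel alone, staying inside the nuclear boundary, and measure their mean green intensities in the same optical section, subtracting the corresponding background from the controls. Pairing regions within a nucleus means that they share the same tissue depth and staining conditions. Values will be averaged across nuclei for each bee, giving eight paired observations for the comparison.

If the target lies mainly in loosely packed chromatin, mean green intensity should be higher in the DNA-poor regions than in the DNA-dense regions, with a poor-to-dense ratio consistently above one across bees. A ratio near or below one would not support that localisation.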